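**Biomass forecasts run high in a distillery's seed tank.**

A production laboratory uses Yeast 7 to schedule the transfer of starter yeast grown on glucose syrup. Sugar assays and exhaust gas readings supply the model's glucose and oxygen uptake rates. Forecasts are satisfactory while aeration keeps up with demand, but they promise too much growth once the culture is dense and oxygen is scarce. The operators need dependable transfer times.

Suspect a loop through r_1117, a mitochondrial aspartate transport reaction without known literature support. It inflates growth at high glucose-to-oxygen ratios, probably by supplying energy without respiration. Keep both uptake constraints, set its bounds to (0, 0) for every forecast, and rerun. Late forecasts should drop while early ones barely move. If the late excess persists, minimize summed absolute flux at optimal growth for the worst sample, trace the remaining loops, and close unsupported reactions one by one. Raising ATP maintenance first would leave the defect and could spoil the early forecasts.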